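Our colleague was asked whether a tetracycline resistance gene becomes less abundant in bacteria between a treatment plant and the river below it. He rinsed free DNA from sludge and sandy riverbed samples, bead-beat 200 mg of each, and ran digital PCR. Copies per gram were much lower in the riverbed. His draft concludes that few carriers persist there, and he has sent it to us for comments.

The conclusion assumes similar recovery from both materials, which has not been checked. Solids in the bead tube can lose more intracellular DNA than their attached cells add, even at the recommended load. Adsorption and shielding are possible causes. Sludge, like soil and compost, tends to benefit when washed solids rejoin the cells, but sediment treated that way may yield less than a hundredth of its DNA. Extraction alone could therefore produce a decline.

I recommend repeating the work as follows.

1. Spike replicate 200 mg portions with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. Wait 15 minutes.
2. Give sediment 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg acid-washed polyvinylpolypyrrolidone. Mix gently for two 5-minute periods, chilling between them.
3. Centrifuge at 500×g for 10 minutes at 4 °C. Repeat the wash and spin twice with 400 µL, pooling supernatants.
4. For sludge, substitute 5-minute washes in phosphate-buffered saline, first with 5 mM EDTA, then with 0.125% trypsin followed by its inhibitor.
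5. Centrifuge each pool at 10,000×g for 30 minutes at 4 °C. Purify extracellular DNA from the liquid without lysis.
6. Keeping buffers constant, bead-beat the cell pellet alone, the solids alone, and both together.
7. Measure unique single-copy spike targets in both DNA fractions, diluting to check inhibition. Calculate percent recovery as 100 × copies/µL × elution volume ÷ copies added.

Step 6 matters most. If the pellet beats the combination, he should leave that material's solids out or process them separately, then choose elution volumes and dilutions and remeasure the resistance gene.

The sediment evidence is narrow and findings differ among laboratories, so his own pilot should decide. He should compare native 16S yields and community profiles as well, since resident cells probably resist washing more than fresh spikes do.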